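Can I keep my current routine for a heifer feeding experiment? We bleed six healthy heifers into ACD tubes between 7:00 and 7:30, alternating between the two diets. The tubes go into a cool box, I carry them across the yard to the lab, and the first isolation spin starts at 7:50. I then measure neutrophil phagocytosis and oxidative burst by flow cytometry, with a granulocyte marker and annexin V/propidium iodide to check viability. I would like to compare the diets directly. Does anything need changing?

Your oldest tube is only fifty minutes old when isolation begins, so you can keep your routine.

The time to worry is when cattle blood sits for much of the day, as it does when morning samples from a distant farm are processed in the evening. Neutrophils enter apoptosis even in the refrigerator, in either ACD or EDTA. Expect roughly a fifth to be dead or dying by six hours, with a weaker oxidative burst. The working rule is therefore to start isolation within three hours of bleeding the first animal. You have more than two hours to spare, and alternating the diets already spreads the small differences in waiting time between them.

Go ahead with the comparison. Calculate viability as neutrophils negative for both annexin V and propidium iodide divided by all neutrophils, excluding only debris by scatter. Keep noting collection times, use the same glucose concentration in the assay medium throughout, and compare the diets with the heifer as the experimental unit. You need no faster transport or storage correction.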